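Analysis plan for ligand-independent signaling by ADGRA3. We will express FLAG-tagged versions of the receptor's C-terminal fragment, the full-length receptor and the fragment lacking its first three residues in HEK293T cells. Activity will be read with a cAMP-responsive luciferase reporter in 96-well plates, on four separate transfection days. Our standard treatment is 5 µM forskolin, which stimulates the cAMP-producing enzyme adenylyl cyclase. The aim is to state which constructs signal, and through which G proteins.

The natural first analysis is to compare each construct with empty vector at 5 µM forskolin. That would misclassify the intact fragment. In HEK293T cells at this dose, its stimulation through Gs and inhibition through Gi/o offset each other, leaving the reporter almost unchanged. More replicates cannot separate them, so we will proceed as follows.

1. Each well will receive 30 ng reporter and 0, 10, 25, 50 or 100 ng receptor DNA, with or without 10 ng pertussis toxin S1 plasmid, and vector to 140 ng. S1 uncouples Gi/o, except Gz.
2. Every combination will receive 0, 5 or 50 µM forskolin for 5 hours under a single protocol. Crossing forskolin with S1 is the essential part of the design.
3. We will divide luminescence by that of empty vector given the same forskolin and S1 treatment, and plot the ratio against receptor dose.
4. Interpretation will require surface FLAG staining and correct responses from known Gs and Gi receptors.
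5. A reversal of direction, or a rise exposed by S1, will mark a flat result as masked. In HEK293T, the fragment raises the signal without forskolin, and S1 exposes a modest rise at 5 µM. Constructs will be judged separately, since in these cells full-length ADGRA3 tends to lower the signal at 5 µM and shifts upward with S1, while the shortened fragment shows no hidden stimulation.
6. We will confirm masking in Gαs/olf knockout and parental HEK293A cells at 5 µM, each normalized to its own vector wells. The fragment gives net stimulation in that parental line and modest inhibition in the knockout, whose forskolin response is roughly tenfold smaller. An energy transfer sensor of G-protein dissociation will test Gi if that window is too narrow.
7. A rise alone, unaffected by S1, will be tested for Gs with the knockout. Suppression alone, flattened by S1, will be reported as Gi/o activity using the clearest condition. Uniformly flat results will be reported as no detectable ligand-independent Gs or Gi activity in this assay.

A coauthor asks, "What tips the balance between the pathways, and does the plan hang on that?"

Background cyclase stimulation probably contributes. The fragment lowers the HEK293T signal at 50 µM, although a difference in assay format could account for part of that reversal. The plan holds either way, because S1 and the knockout each remove a pathway directly. We will run the full grid in one format.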